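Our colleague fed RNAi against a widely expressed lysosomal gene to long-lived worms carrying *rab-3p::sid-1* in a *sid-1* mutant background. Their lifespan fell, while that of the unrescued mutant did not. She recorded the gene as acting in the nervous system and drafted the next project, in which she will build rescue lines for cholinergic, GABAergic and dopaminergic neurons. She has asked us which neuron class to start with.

Picking a neuron class now could commit months to searching the wrong organ. The *rab-3* promoter can become active in the intestine around the fifth day of adulthood, so her result points to neurons, gut or both. The unrescued mutant does not separate these, since it has no transgene to leak.

She should first feed the same RNAi to an intestine-only strain, such as *rde-1* rescued by *nhx-2p::rde-1*, in the same long-lived background. If lifespan holds despite verified knockdown, the neuronal search is better justified. If it falls similarly, the gut could account for everything, although neurons may still contribute.

Leakage is documented in only a few lines and has not been shown to alter lifespan, so she also needs to characterize her own strain. That means promoter imaging on days 1, 5 and 10 against nontransgenic age-mates, controlled *elt-2*, *bli-3* and *unc-112* RNAi tests, and above all a reporter-silencing assay in old neurons and gut. Any new subtype lines deserve the same checks in old age.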